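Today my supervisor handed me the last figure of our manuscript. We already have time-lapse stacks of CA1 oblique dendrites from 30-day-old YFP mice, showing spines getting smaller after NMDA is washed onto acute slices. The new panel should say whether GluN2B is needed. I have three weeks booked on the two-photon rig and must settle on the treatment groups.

What must I actually interrupt? The spines respond to agonist binding at GluN2B, even without ion flow. Ro 25-6981, my first thought, is allosteric and spares shrinkage even with half the current gone, so it would mislead me.

I'll compete for the glutamate site with conantokin-G instead. Slices will sit in 2 µM peptide or vehicle for 40 minutes before baseline and stay in it throughout. I'll compare volume loss per mouse 50–60 minutes after NMDA. Substantial protection would implicate GluN2B-containing receptors, possibly including those that also contain GluN2A.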